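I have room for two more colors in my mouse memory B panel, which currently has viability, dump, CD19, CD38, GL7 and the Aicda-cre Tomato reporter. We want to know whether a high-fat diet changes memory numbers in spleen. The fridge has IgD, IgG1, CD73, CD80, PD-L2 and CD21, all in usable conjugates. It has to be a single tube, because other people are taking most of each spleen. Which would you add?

I'd add IgD and CD21. Your panel already finds Tomato+ CD38+ GL7- cells, so the last two colors are best spent checking what is in that gate. Tomato records any past AID expression, including during B cell development, so with a sensitive reporter most of the gate can be naive cells, alongside marginal zone, B-1 and conventional memory cells.

IgD lets you make Tomato+ CD38+ GL7- IgD- cells your main readout, capturing switched and some IgM memory. Report the IgD+ fraction separately and leave it out of the memory count, even though this loses some unswitched memory. CD21 then separates marginal zone-like cells at the high end from early transitional, age-associated and B-1 cells at the low end. Age-associated B cells can expand with obesity and could pass for a general rise in memory, although confirming their identity would take CD11c or T-bet.

Developmental labeling varies between labs and reporters, so check yours once on spare cells from each diet, borrowing CD93 and CD23. If CD93+ CD23+ transitional cells are labeled nearly as often as mature cells, Tomato alone barely selects for memory.

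If your real interest is memory subsets, choose CD80 and PD-L2 together instead, but don't count double negatives as memory on Tomato alone. IgD with CD73 is better for a conservative count enriched for GC-derived memory. I'd skip IgG1, because it misses IgG2c, which a high-fat diet may favor.

Since you want numbers, weigh the whole spleen and your piece, or take a known fraction of the whole suspension, and use counting beads to calculate cells per spleen. Stain 2 to 3 million cells with Fc block for 20 to 30 minutes on ice, and aim for 500,000 B cell events. Run age-matched diet groups on the same day, since labeling accumulates with age, and check that your dump doesn't contain CD11b or CD11c, which would remove age-associated B cells.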